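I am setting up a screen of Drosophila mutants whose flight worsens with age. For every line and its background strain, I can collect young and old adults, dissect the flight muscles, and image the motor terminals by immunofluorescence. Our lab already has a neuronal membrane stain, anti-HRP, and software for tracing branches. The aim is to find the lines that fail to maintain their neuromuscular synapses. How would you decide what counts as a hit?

Most people would first look for shrinking arbors, but that could miss nearly every affected line. Deteriorating terminals often keep their length or gain some, and the direction depends on background and perturbation. Define hits by loss of synaptic proteins instead. Co-stain for Synapsin and dPak, mark boutons from HRP alone, and score the percentage positive for each protein against cutoffs set in young controls. Call a hit when those percentages drop more with age than in the line's own background, whatever length does. The supporting evidence is limited, so pilot a few lines first.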